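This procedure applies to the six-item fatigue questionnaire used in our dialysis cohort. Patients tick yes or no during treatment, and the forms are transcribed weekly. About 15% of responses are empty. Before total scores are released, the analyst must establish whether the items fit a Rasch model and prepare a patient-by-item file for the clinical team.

1. Never enter the most probable response in an empty cell. That replaces a smooth probability with a step, which survives refitting. The Q1 fit test can then frequently reject a correct model, even when omissions are pure chance.
2. Fit every recorded response by marginal maximum likelihood, and compute scalability H from pairwise tables. False rejections stay much closer to nominal, though somewhat above it.
3. For the clinical file, calculate p = 1/(1 + exp(δ − θ)) from item difficulty δ and patient fatigue θ. Enter yes when a uniform random number between 0 and 1 falls below p, which preserves natural scatter. Patients with fewer than four responses keep their gaps.
4. Report difficulties from step 2, because even random filling can distort their spread.
5. Repeat Q1 on fully answered forms as a check. Distrust their parameter estimates, since exhausted patients may skip more.
6. Before removing an item, simulate from the fitted model, delete 15% both randomly and preferentially among tired patients, and rerun everything. Comparison with the undeleted results reveals misfit caused by our own processing.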